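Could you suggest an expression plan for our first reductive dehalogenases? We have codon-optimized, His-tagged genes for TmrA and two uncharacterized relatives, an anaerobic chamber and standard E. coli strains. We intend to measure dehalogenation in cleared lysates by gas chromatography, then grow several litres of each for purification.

Most people would reach for BL21(DE3), but it can yield little activity. From identical trc plasmids, TmrA gives roughly fivefold more product in DH5α lysates. Start with pTrcHisA in DH5α, supply hydroxocobalamin and induce anoxically. Include the B12 uptake helper pRSFDuet-BtuCEDFB, which about doubles TmrA's cobalt loading and activity despite having T7 promoters in a host without T7 polymerase.

The relatives may prefer a different host, so test both strains with and without helper, alongside TmrA. Measure product from equal cell masses early and overnight, and scale up each enzyme's winner.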